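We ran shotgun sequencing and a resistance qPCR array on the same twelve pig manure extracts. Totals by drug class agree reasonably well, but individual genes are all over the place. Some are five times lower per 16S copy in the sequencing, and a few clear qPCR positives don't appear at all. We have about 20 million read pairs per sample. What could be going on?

Most likely you are seeing two ordinary differences between the methods: they define a gene differently, and qPCR is more sensitive. Agreement by class suggests the extracts are fine.

- Reads are probably being split among near-identical references, while one primer pair captures the whole family. Sum counts over all variants each assay should amplify, counting each read pair once. Include any shortened copies of those variants, which CARD can list under separate names.
- The missing genes may be below your sequencing limit. At 20 million pairs, expect roughly 20,000 to 40,000 16S fragments, so a gene at one copy per 10,000 16S copies yields only a couple of hits, and sometimes none. Rely on qPCR for these.
- Individual assays may read high through off-target amplification or an incorrect assumed efficiency. Check melt curves and blanks, especially near the Ct cutoff.

To separate these, plot the sequencing-to-qPCR ratio against qPCR abundance, with gene and 16S read counts both corrected for length. Dropouts confined to the low end indicate depth, while gaps that close after pooling variants indicate splitting. For an abundant gene that stays missing, check that it is in your database, possibly under a synonym, then map reads directly to the assay's reference with Bowtie2.

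If an important gene still disagrees, run standard-curve qPCR or digital PCR and Sanger sequence the product. Remaining differences of twofold or so are normal.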